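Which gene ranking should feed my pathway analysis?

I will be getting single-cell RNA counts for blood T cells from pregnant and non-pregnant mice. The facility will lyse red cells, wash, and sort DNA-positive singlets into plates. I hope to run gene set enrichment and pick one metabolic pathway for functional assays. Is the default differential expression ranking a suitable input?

A large minority of wells from such preparations can contain haemoglobin RNA, which, if abundant, could skew your ranking and every pathway built on it. Score each well as the mean log(normalised counts per million + 1) of Hba-a1, Hba-a2, Hbb-bs and Hbb-bt, and check globin's read share. If it is minor or rare, use the default. If it is widespread and substantial, keep well-covered T cells and run enrichment on rankings made with and without that covariate, whose benefit is unconfirmed. Choose a pathway supported by both and by globin-free wells alone.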